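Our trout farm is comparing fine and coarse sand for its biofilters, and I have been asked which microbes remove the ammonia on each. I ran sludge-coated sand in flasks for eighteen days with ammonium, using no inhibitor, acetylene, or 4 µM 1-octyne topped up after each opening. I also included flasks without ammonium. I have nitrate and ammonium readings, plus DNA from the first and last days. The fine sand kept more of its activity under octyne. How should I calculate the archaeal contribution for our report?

Use your DNA before calculating anything. Octyne can leave bacteria substantially active in sediment, sometimes at half their normal rate or more, so your fine sand may simply be less well inhibited. Whether this happens in biofilters is uncertain, but you can check.

Measure bacterial and archaeal amoA in every treatment on both dates. If bacterial copies rose under octyne while nitrate accumulated, treat inhibition as incomplete. Ideally, also try several doses on each sand.

If bacteria escaped, estimate their remaining activity, f, separately for each sand. Fit nitrate and gene counts from all flasks jointly, using literature priors and these equations for each group:

rate = f × maximum rate per cell × cells × ammonium/(half-saturation + ammonium)

growth = yield × rate − decay × cells.

Allow three gene copies per bacterium and one per archaeon. Apart from bacteria under octyne, f is zero with acetylene and otherwise one. Integrating the uninhibited rates gives the contributions.

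Assay comammox too, since standard primers miss them. Until these checks are done, label your figure "octyne-resistant nitrification" and explain that it may include bacteria.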